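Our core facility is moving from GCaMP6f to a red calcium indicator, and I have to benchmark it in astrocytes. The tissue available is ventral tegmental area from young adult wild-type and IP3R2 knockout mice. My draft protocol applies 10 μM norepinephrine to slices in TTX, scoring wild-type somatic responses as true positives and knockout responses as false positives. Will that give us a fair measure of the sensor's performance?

First establish that wild-type somata respond in your preparation, using your familiar GCaMP6f. This concentration can activate nearly all of them, but some preparations appear unresponsive even at higher doses, and the disagreement between labs remains unexplained. If nothing happens, try hippocampal astrocytes as a positive control.

Next, drop the false-positive label. Knockout astrocytes here can still release stored calcium, probably through other IP3 receptors, so your scoring could penalize a sensor for detecting real signals.

For each indicator, select somata independently of activity, record a baseline and apply norepinephrine for three minutes. Calculate ΔF/F0 = (F − F0)/F0 with a fixed pre-drug F0, since a moving baseline can flatten plateaus. Mark onset when the whole field exceeds its baseline mean by two standard deviations, then compare maximum, area and shape over the next minute.

With GCaMP6f, provisionally expect most knockout somata to hold a plateau around one third the height of the wild-type oscillations. Support for that ratio is limited, and another indicator may change it, so measure it separately for each sensor.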